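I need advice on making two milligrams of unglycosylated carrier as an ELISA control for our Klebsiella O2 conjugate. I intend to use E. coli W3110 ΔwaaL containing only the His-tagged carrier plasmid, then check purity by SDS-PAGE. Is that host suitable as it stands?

A plain carrier band arises when cells express the protein with no transferase to attach polysaccharide, which is exactly your arrangement. The host's residual wbbH-wbbL genes matter when PglL is supposed to attach O2, because they suppress that reaction. Your culture has no PglL and you want no glycosylation, so deleting them would serve no purpose.

Induce as usual, purify on nickel resin, confirm the expected size and purity on your gel, and measure the protein concentration. Use the existing host for the whole preparation.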